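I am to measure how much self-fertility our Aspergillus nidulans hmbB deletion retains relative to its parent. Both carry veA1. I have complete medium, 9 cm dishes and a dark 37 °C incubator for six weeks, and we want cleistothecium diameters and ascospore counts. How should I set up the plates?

Whatever I choose will be imposed on two strains whose needs may differ, and the one it suits less will look worse than it is. A chemically modified yeast polysaccharide suffers this way in lectin binding assays: standard buffer exaggerates its weakness, while extra calcium helps it and leaves the native form unchanged.

My equivalent of calcium is air. The parent fruits with or without tape, but the mutant makes tiny, nearly barren bodies on both taped and ordinary unsealed plates. I could understate its yield several hundredfold.

It does reach normal size on deep, unsealed agar, probably because oxygen is only moderately restricted. So I'll pour 40–45 mL per dish, leave off the tape, and run the other two setups alongside. I'll score perimeter cleistothecia separately, since the large ones form there, and harvest at two, four and six weeks, because counts climb as viability falls.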